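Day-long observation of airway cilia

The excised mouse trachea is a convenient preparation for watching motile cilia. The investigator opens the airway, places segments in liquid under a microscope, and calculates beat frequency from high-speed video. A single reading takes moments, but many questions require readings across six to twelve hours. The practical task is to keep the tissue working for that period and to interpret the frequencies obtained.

The two additions to saline that matter most are potassium and glucose. Warm saline alone lets beating stop within about six hours. Potassium gives about two hours of normal function, after which the cilia slow, as they also do in Dulbecco's phosphate-buffered saline. Glucose prevents this slowing, even without added calcium, magnesium or buffer.

To prepare one liter, dissolve 8.77 g NaCl (150 mM), 0.309 g KCl (4.15 mM) and 1.80 g anhydrous D-glucose (10 mM). Lower glucose concentrations are untested. Use this solution for dissection, holding and imaging, because even brief exposure to cold plain saline can silence over a third of the beating cells. Maintain 37–37.5 °C without added CO₂, and avoid long refrigeration.

Frequency is sustained for twelve hours, but it is not constant. It rises by roughly a third, for unknown reasons, and also rises in rich medium. A treated segment must therefore be compared with an untreated segment from the same animal at the same time. Establish the local drift in a full-length pilot, with L-15 plus 10% fetal bovine serum in parallel.

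At each time point, record one second at about 300 frames per second for frequency. Follow this with ten seconds at 30 frames per second to count beating cells per field and track 1 µm beads. The second recording is necessary because isolated survivors can beat normally while moving no fluid. Calculate directionality as net displacement divided by path length. Fresh tissue exceeds 0.9, and values near 0.2 indicate Brownian motion. Flow may slow by twelve hours even in complete medium.

Support for the recipe is limited and concerns frequency in separately stored segments, so verify flow, viability and pH. It is unvalidated for human tissue, cultured cells or longer sessions. Work that depends on extracellular calcium or controlled pH still requires calcium or a buffer.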